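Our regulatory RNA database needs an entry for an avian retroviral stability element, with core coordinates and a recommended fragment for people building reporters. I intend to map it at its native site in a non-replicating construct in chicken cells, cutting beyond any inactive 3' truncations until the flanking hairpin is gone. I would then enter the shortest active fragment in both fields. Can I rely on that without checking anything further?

For the native-site 3' boundary, yes. An active construct, measured in replicate against proper controls, establishes that the RNA removed from it is dispensable there. For the fragment recommended to other users, no. A retroviral core of about 150 nt works in its native position yet fails just after a premature stop codon further upstream, where the complete element works.

Your mapping strategy is the right one. In that same element, several successive 3' cuts reduce RNA levels before deeper cuts restore them, so an entry based on the early failures would overstate the core considerably. I would prepare the record as follows.

1. Use the predicted fold to place two or three endpoints past the inactive truncations. Make certain that one removes the entire flanking structure, as this matters most for your coordinates.
2. Quantify RNA from replicate transfections, always including full-length and element-free constructs.
3. Where activity returns, take the 3' coordinate from the shortest active construct. List the failed truncations too, but leave their cause unassigned, since misfolding, junction effects and spacing are only candidate explanations.
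4. Where it does not return, enter the last active endpoint as provisional. Test a scrambled segment of matching length before annotating the sequence as required.
5. Map the 5' side separately. Partial removal of a structure is not always harmful, and the known element tolerates a 5' cut that leaves part of a pseudoknot.
6. Join the two trims and confirm the resulting core. One practical test compares each construct under dominant-negative and wild-type Upf1. Protected RNA remains near normal either way, while unprotected RNA increases when decay is blocked.

Enter the confirmed coordinates as "core sufficient at the native site in chicken cells". In the reporter field, give the full element with its flanks, and instruct users to trim only after retesting at their own site.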